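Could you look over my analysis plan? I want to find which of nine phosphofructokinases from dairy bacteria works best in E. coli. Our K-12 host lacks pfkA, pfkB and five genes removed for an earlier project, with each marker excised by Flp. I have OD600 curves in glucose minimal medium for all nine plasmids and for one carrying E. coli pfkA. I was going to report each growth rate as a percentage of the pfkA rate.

A growth rate reports on an enzyme only while that enzyme limits growth. After seven deletions, your host may have a separate defect that holds every adequate enzyme, PfkA included, to one speed. A mediocre candidate would then score 100%.

Before calculating those percentages, do the following.

1. Grow the undeleted K-12 parent, the empty-vector host and the pfkA host together in your glucose medium.
2. Fit ln(OD) against time during exponential growth to get µ. Calculate recovery as µ(pfkA host)/µ(parent).
3. If recovery is good and the candidates separate, keep your data. Plasmid burden and expression level can cost some growth, so there is no exact pass mark.
4. If pfkA falls far short, say a third of the parent's rate, and the others bunch beside it, rebuild. Delete only pfkA and pfkB from a healthy parent with Cas9, then cure the editing plasmids.
5. Repeat the controls and retest all nine, since the old order may be noise.

Should they still tie, assay extracts to learn whether their activities really match.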